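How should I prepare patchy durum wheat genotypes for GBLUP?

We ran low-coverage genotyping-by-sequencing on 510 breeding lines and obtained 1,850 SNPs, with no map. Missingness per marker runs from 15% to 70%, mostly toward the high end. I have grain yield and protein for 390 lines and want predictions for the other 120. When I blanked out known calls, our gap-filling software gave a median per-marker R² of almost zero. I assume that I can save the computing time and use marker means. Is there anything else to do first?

First find out which filling predicts yield and protein better, because your test hasn't told you that.

You calculated 1 − sum((true − imputed)²)/sum((true − mean)²), which describes how well calls are restored. Rare alleles, weak linkage disequilibrium and distant relatives all depress it. GBLUP depends on similarity summed across markers, where tiny amounts of recovered information may accumulate, whereas means shrink everyone toward the middle. The explanation is uncertain, but the payoff from multivariate imputation tends to peak at missingness like yours, where R² looks most discouraging.

Here is what I would run.

1. Hold on to all those markers. Up to about 70% missing is usable, and pruning usually hurts unless the rest cover the genome thoroughly.
2. Stack all 510 lines with any genotyped relatives. Leave the phenotypes out.
3. Initialize with means and sort markers from fewest gaps to most. For each, train a random forest regression of 100 trees on its real calls, with the other markers as predictors, and replace its missing entries. Don't round them.
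4. After every sweep, compute sum((new − old)²)/sum(new²). The first time it goes up, use the matrix from the sweep before. Otherwise quit after ten.
5. If runtime is prohibitive, expectation maximization or nearest neighbors across markers is typically tens to hundreds of times faster. Neighbors restores calls badly for markers with no partner at r² ≥ 0.5.
6. Most importantly, save one set of repeated folds for the 390 phenotyped lines and run every matrix through it, including the mean-filled one and any alternative marker filters. Pick by correlation with held-out phenotypes, separately for yield and protein. Look within subpopulations as well, since pooled figures can be inflated.

Then predict your 120 lines with the winner. The benefit could be small or absent, particularly as the evidence mostly involves randomly simulated gaps. Also, good yield predictions won't make any single imputed genotype trustworthy.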